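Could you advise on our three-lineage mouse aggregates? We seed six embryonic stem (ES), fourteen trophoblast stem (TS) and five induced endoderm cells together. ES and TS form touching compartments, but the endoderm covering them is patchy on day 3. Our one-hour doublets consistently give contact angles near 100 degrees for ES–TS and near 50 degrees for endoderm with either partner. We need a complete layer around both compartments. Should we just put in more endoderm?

Yes, increase the endoderm, and take the lowest dose that closes the layer. Try eight, ten and twelve cells per microwell alongside your present five, leaving ES and TS unchanged.

The usual reason for holding back is that extraembryonic endoderm (XEN) lines can grip ES more strongly than TS does. When plentiful, they can surround the ES cluster during the first day and keep TS away. Your doublets show the opposite ranking. ES–TS is by far the strongest contact between unlike cells, so your endoderm should not displace TS, and you have no reason to keep it scarce. Patchy coverage around a correctly joined pair most simply suggests too few covering cells.

Fix on day 3, stain for the three lineages and count structures with touching compartments inside one continuous layer. Expect variation between wells from random loading. Reports on endoderm dose differ between labs, so use those same images to check that the ES–TS junction remains intact. Then adopt the dose, and repeat the doublets if you change endoderm lines.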